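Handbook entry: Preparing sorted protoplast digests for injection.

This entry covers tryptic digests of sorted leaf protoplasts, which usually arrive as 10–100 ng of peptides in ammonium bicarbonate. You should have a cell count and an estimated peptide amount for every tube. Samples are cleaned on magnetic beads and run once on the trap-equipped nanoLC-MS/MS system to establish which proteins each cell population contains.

1. Do not add SDS as a carrier. Bead clean-up (SP2) copes with 5% at 250 ng, yet at 10 ng just 1% leaves about a quarter of the identifications.
2. Spike 14.25 µL of sample with 0.75 µL of 2% polyethylene glycol (equal parts PEG 200, 400, 600, 3000, 4000 and 8000). This step matters most, because PEG can outweigh the losses of plain clean-up, especially for hydrophobic peptides.
3. Mix in 6 µL of washed carboxylate beads (50 µg/µL, 1:1 hydrophilic and hydrophobic) and 399 µL of acetonitrile to drive binding. Allow 5 minutes, then 2 on the magnet, and remove the liquid.
4. Rinse twice in 500 µL of acetonitrile to remove contaminants.
5. Release peptides with two 54 µL portions of 2% acetonitrile. Centrifuge for 10 minutes at 20,000 × g to pellet stray beads.
6. Concentrate and acidify the supernatant, including 0.001% PEG 20,000 to limit vial losses.
7. Because validation is narrow, check new sample types at 0, 0.01 and 0.1% PEG against unprocessed clean digest, in triplicate. Adopt the smallest dose with full benefit.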